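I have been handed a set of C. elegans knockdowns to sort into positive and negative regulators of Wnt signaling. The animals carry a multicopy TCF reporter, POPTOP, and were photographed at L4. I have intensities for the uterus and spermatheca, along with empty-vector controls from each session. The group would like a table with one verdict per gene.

I can divide each background-subtracted value by its session control, but that only earns a column headed "reporter up or down." In this tissue the array can brighten as nuclear POP-1 accumulates, a condition that should repress real targets. Even losing LIT-1, an activator that drives POP-1 export, raises it two- to threefold. My bright group could therefore mix inhibitors with activators.

A verdict needs two more measurements. I will image GFP::POP-1 in the same gonadal tissue. I will also count seam cells after starting RNAi in the mothers, diluting it for essential genes. If a bright knockdown has excess nuclear POP-1 and fewer than the usual 16 cells per side, I will write "probably restrains POP-1, may promote signaling." Seam fate is indirect evidence about the gonad, so I must read it alongside localization. Genes lacking that support stay unclassified.

Not every lab sees the same reporter behavior. Before anything else, I will shift temperature-sensitive lit-1 animals for their final day and see which way our signal moves against matched controls.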